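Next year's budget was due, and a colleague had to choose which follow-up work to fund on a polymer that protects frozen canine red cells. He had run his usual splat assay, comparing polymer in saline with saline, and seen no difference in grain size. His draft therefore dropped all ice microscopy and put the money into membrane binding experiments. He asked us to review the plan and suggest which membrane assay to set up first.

The spending decision rests on having excluded ice recrystallization inhibition, and he has not yet excluded it. A polymer that does nothing in saline can restrain ice growth once cells are present. His slides lacked the cells that fill his storage tubes. We recommended the following work before he commits the money.

1. Make up saline, polymer in saline, washed cells in saline, and polymer with washed cells, using the protective dose. The last two matter most, since comparing them separates the polymer's effect from simple obstruction by cells.
2. Keep hematocrit equal within that pair. Cover his storage density and values on either side, with 8% as a reference, because an effect in a dense suspension may be missing in a dilute one.
3. Release 6 μL of each from about 1.5 m onto a slide at −78 °C, and hold it at −8 °C for 20 minutes.
4. Using polarized light, take G as the mean size of the ten largest crystals per field. Make at least three independent preparations.
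5. Calculate G(polymer + cells)/G(cells) and G(polymer)/G(saline). Inhibition depends on cells if the first is clearly less than one and less than the second. Test the interaction in a two-way analysis of variance on log G.
6. Confirm with all four mixtures in 60% sucrose by weight. Freeze 6 μL quickly between slides and photograph it every two minutes for 50 minutes at −8 °C, watching for slower growth in the combination.

If only the combination inhibits, ice work should stay in the budget, although smaller grains would not prove the cause of protection. If it too is inactive at storage density, his shift toward membranes is much better justified. Cell-dependent inhibition has little evidence behind it so far, so he should plan for either outcome.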